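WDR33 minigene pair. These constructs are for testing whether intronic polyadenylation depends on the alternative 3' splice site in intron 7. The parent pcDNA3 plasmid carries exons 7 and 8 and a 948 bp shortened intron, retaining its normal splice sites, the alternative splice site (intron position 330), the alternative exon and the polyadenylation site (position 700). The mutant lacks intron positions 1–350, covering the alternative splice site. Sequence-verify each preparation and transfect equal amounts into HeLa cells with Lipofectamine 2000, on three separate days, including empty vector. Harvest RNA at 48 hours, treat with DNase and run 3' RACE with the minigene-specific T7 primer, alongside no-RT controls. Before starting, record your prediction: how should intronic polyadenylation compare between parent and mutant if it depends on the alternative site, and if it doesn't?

Let's draw the intron and mark what goes. We hope to see intronic polyadenylation fall in the mutant if it needs the alternative 3' splice site, and persist otherwise. But position 1 is the start of the intron, so deleting 1–350 also destroys the normal 5' splice site.

Now we compare the competing rates. At roughly 2–4 kb per minute, polymerase travels from position 700 to the intron's end in about four to seven seconds. Cleavage and splicing take roughly tens of seconds to minutes, so in the parent, normal splicing can remove the polyadenylation site before it is used. U1 bound at the donor also suppresses nearby polyadenylation. In the mutant, we lose both restraints, unless a cryptic donor takes over. That is a large change, and it can easily mask any lost help from the alternative acceptor.

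Would band size warn us? The parent's alternatively spliced product contains exon 7 plus about 370 bases, from 330 to 700. The mutant's unspliced product contains exon 7 plus about 350. With variable poly(A) priming, we could easily mistake these for the same RNA.

Our prediction is therefore that intronic polyadenylation will persist, and probably increase, in the mutant under either hypothesis. This pair cannot establish independence from the alternative site. We should instead mutate its AG, or delete only about 50 bases around it and its polypyrimidine tract, keeping the donor intact. Then dependence predicts a lower ratio of intronically polyadenylated to normally spliced RNA, and independence predicts little change. We should sequence the RACE products to check for cryptic acceptors.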